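Dear student,

Detergent separation is supposed to reveal whether a protein carries a lipid anchor, which draws it out of the water phase. Aggregated proteins partly stay behind and appear anchorless, probably because their lipid is tucked inside the clump. Denaturing them beforehand brings them across.

The dye thioflavin T is supposed to report amyloid fibrils. With a certain polymer present it hardly brightens, although electron microscopy shows plenty of them, possibly because the polymer blocks its binding grooves. Each assay can fall silent with its target still in the tube.

Now to your plan.

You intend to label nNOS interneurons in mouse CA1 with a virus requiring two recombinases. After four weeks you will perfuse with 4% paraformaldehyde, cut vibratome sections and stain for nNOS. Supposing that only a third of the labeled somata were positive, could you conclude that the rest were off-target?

You would be inferring absence from a test that needs an uncovered site, and covering it gives the same reading as removing it. Your epitope matches the lipid or the groove, and fixation probably matches the clumping or coating. Well-targeted cells can give just such a low figure after 4% paraformaldehyde, so you might abandon a sound virus.

Please add tissue fixed briefly in 1% paraformaldehyde, with no 4% perfusion. Lower the concentration as well as the time. The best duration is unsettled, so try one to four hours at 4°C, and stain both preparations together. If fixation is responsible, overlap should climb, perhaps doubling. Look for cells stained only in their processes, and examine injected animals lacking either recombinase, before you call the expression leaky.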